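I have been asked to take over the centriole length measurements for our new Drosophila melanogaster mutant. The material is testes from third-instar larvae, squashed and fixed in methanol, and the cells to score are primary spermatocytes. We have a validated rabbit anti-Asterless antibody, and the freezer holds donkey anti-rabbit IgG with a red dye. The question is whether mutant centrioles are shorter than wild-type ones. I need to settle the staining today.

I will use the donkey secondary we already have and do ordinary indirect immunofluorescence. The case in which I would avoid it is mature fly sperm, where most goat and donkey IgG conjugates mark the base of the nucleus without any primary and imitate a centriole. That job calls for nanobody or chicken IgY detection. Mine concerns spermatocytes, in larval testes that do not yet contain mature sperm. The binding has not been seen at this stage, so I have no reason to order special reagents.

My steps will be these.

1. I will rehydrate the fixed squashes in PBS and block with BSA, handling both genotypes in one batch.
2. I will apply anti-Asterless at our established dilution, wash, and add the donkey conjugate for our usual incubation in the dark.
3. I will give three five-minute washes in PBS containing 0.1% Triton X-100 and three in plain PBS, then stain the DNA and mount.
4. One slide per genotype will go through without primary, as it would for any staining. I will inspect its spermatocytes at the experimental settings, since background has to be judged in the cells I am measuring.
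5. I will collect unsaturated z-stacks with fixed settings. Centrioles grow as spermatocytes develop, so I must compare cells of the same stage.
6. I will code the filenames, measure each centriole along its long axis, and average within each larva before comparing genotypes.

If the slides without primary show nothing at the centrioles, I will read the red signal as Asterless and report the difference in length with its confidence interval. Stage matching is where my effort should go, because a younger set of mutant cells would seem to have short centrioles even if the mutation did nothing. I can start blocking this afternoon.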